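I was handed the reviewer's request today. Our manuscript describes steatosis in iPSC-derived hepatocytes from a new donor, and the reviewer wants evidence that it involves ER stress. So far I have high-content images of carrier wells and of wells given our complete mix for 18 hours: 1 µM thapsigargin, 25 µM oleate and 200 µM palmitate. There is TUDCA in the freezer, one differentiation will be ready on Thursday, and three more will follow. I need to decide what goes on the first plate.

Our signal is built from fat the cells would store anyway, plus whatever thapsigargin adds. My images cannot separate the two. Worse, at 200 µM palmitate I should expect TUDCA to look inert even if it works at 0 or 50 µM, so simply adding it to our mix invites a false negative.

On Thursday I will run 0, 50, 100 and 200 µM palmitate with constant oleate. Each gets fat alone (F), fat plus thapsigargin (S), that pair after 500 µM TUDCA (R), and fat plus TUDCA. I also need carrier and each drug by itself.

I will plot (S − F)/S to see the stressor's contribution, then calculate rescue as (S − R)/(S − F) wherever the denominator is well above noise. The next three differentiations go to the lowest load that meets that condition. I cannot assume that this donor shares another line's threshold.

I will check nuclear counts and take 4-hour RNA for CHOP and spliced XBP1. Our reply should claim a contribution only at loads showing rescue, and acknowledge TUDCA's other activities.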